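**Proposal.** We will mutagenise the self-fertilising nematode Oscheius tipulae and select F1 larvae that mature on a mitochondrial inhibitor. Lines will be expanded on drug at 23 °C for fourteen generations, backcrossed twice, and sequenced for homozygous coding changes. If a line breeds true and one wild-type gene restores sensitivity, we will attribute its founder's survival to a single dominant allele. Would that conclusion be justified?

**Review.** The claim concerns one individual, but all the evidence comes from its remote descendants. Anything inherited that is no longer needed can be lost as a lineage expands, and faster if it impairs reproduction. Microbiologists meet this pattern when wild root bacteria shed a marker plasmid during growth without antibiotic, making a successful strain look rare.

Here the vulnerable item is a second mutation. Two recessive loss-of-function alleles in one pathway can jointly protect a heterozygous F1. Should one be sufficient when homozygous, continued selection can fix it while a lethal or sterile partner is purged. You would see true breeding and rescue, yet call a recessive allele dominant and overlook an essential gene. The precedent in C. elegans is slender, so I raise this as a possibility to exclude.

Please archive each founder's immediate progeny and sequence that stock, before any backcross, together with the parent. Retain heterozygous variants, including those absent from later generations. Recreate the leading allele in a clean background and test both zygosities. If heterozygotes reproduce the founder's survival, your conclusion stands. If they fail, combine that allele with each mapped candidate, and compare many double and single heterozygotes at the dose used in the screen.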